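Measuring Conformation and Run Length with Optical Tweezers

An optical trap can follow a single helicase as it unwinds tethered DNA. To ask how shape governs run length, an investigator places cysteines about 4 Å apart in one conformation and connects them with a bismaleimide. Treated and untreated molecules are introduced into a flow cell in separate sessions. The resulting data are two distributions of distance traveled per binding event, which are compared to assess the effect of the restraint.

Traces from untreated molecules can come from locked enzymes, because cysteines this close can form a disulfide without any added reagent. Routine 10 mM DTT may not break it. Expect long runs in both sessions, and do not conclude from similar distributions that conformation is unimportant.

Obtain the unlocked distribution by titration. First make a reference by reducing the protein, removing reductant and promptly crosslinking. Record this reference, untreated mutant and wild type at equal force in 0, 10, 25, 50, 100 and 150 mM fresh DTT. The bismaleimide bridge survives, so long runs that vanish only from untreated mutant indicate a disulfide. Shortening everywhere indicates general inhibition.

Work at the lowest concentration and incubation time where untreated activity relative to the reference has fallen to a plateau. Supply that concentration in every channel, since the bond can reform after buffer exchange, or use a single-cysteine variant if tethers suffer. The requirement may exceed 50 mM, but evidence is sparse, so verify reduction by mass spectrometry of acid-quenched protein alkylated under denaturing conditions.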